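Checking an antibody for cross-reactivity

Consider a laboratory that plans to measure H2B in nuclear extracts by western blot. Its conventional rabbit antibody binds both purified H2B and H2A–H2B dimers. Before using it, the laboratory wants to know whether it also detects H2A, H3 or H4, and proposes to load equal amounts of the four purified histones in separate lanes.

The proposed panel is appropriate. Separate lanes can miss a target when binding requires two partners, as with the nanobody chromatibody, which recognizes H2A–H2B but neither histone alone. In such a case the pair must be tested beside its subunits. This antibody, however, binds H2B by itself, so its epitope needs no partner, and its binding to the dimer simply reflects the H2B present. Run the four lanes beside an extract and verify transfer with a protein stain. If H2B is the only purified histone detected, proceed with the measurements.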